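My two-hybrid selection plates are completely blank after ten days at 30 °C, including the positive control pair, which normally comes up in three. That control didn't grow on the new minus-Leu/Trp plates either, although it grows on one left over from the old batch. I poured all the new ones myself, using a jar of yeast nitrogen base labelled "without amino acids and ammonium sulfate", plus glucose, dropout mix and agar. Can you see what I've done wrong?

Your plates are missing their main nitrogen source. That yeast nitrogen base needs ammonium sulfate added, and dropout mix supplies too little nitrogen to replace it.

1. Remake them with 1.7 g of that base, 5 g ammonium sulfate, 20 g glucose, 20 g agar and the labelled amount of dropout mix per litre. Adjust to about pH 5.8 and add the glucose from a sterile stock after autoclaving.
2. Streak the positive control on new minus-Leu/Trp and selection plates, expecting growth in about three days.
3. If it still fails, check that the dropout mix omits only what you intend, particularly if your strain needs adenine.

Then repeat the selection with fresh cells, since the blank plates say nothing about your interactions.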